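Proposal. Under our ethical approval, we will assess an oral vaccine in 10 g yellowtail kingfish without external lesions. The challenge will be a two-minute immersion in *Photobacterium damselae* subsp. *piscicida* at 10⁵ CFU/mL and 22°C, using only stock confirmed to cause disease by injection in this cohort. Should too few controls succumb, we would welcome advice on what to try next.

Review. Loss of virulence would be the usual suspect, but your injection check answers that. However, the agent is validated with the body's covering bypassed and then used with it in place. An agent held outside makes a susceptible target seem resistant. Nematode larvae can similarly look negative for an internal protein until their cuticle is digested enough to admit antibodies.

Skin and mucus are probably the obstacle here, and surviving controls would mask the vaccine's value. I would not spend fish on stronger baths alone, because mortality in intact kingfish stays low and inconsistent even at 10⁷ CFU/mL.

Instead, extend the approval to cover one 1–2 mm tail cut under anesthesia immediately before immersion, which makes mortality rise with dose. Pilot 10⁴–10⁷ CFU/mL in cut fish, aiming for 60–80% mortality and provisionally expecting to need 10⁶–10⁷. As transmission to uninjured fish is rare, distribute the marked groups equally among shared tanks, with cut, sterile-bath controls in those tanks and on separate water.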